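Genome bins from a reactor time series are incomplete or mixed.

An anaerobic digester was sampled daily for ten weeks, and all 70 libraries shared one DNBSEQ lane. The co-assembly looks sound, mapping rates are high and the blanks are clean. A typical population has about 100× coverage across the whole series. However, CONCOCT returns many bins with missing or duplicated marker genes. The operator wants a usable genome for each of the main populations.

Re-bin the contigs from raw read counts with a multinomial mixture, such as MetaGen. Each day contributes only about 1.4×. At that depth, sampling noise and added pseudocounts distort the log coverages that CONCOCT clusters. A count model expects sparse observations and can use every day's information.

1. Keep contigs longer than about 1 kb, and record x_ij, the reads mapped to contig i on day j. Do not merge the days.
2. Treat each contig's counts as multinomial, given their total. Give genome k a weight π_k and daily proportions a_kj that sum to one.
3. Seed K clusters by hierarchically clustering the 10–30% of contigs with the most reads, using cosine distance.
4. Compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space, normalizing over genomes.
5. Update π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, and normalize both. Repeat steps 4 and 5 until convergence, then place each contig in its most probable cluster.
6. Try several values of K and keep the one minimizing BIC = −2 log L + K(P+1) log N, for likelihood L, P samples and N contigs.
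7. Reassess completeness and contamination with single-copy genes, and check taxonomy against available references.

This works best with ten or more samples. Populations that change proportionally may stay merged, and strains separate only partly.

If future runs must use CONCOCT, spend the lane on roughly 10–15 contrasting dates, each with its own coverage profile, and accept that brief blooms may be missed.

Experience differs between laboratories, and newer binners or longer contigs may suffer less. Check by simulating a digester community at your total depth, divided among 5, 10, 20, 40 and 80 samples, and scoring each binner's precision, recall and adjusted Rand index.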